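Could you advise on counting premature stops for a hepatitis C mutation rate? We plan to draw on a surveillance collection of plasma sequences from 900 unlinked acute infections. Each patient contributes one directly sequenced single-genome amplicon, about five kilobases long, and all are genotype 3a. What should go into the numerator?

Using mutant genomes to count mutations can mislead when the sample contains relatives, since one inherited change gets entered repeatedly. Within a patient, a stop can be handed down, probably because intact genomes cover for the defective one. That is why matching stops from one host usually count once.

For that to inflate your tally, though, you would need at least two genomes descended from the same mutant. You have a single genome per patient, and the infections are unlinked. Matching stops in different hosts count as separate events, so there is nothing to merge. Put every premature stop made by one base change into N, sum the possible stop-creating substitutions over all 900 genomes for T, and report 3N/T with an exact Poisson interval.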